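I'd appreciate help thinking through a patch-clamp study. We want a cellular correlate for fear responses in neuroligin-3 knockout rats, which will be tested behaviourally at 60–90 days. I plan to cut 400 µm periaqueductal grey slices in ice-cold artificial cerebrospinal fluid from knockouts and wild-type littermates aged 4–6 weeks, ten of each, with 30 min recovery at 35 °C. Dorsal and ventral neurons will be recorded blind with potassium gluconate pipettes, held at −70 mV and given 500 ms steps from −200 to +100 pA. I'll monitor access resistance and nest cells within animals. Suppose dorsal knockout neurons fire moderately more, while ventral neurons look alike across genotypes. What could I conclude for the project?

The detail that stands out is age: your slices come from rats aged 28–42 days, while behaviour is tested at 60–90 days. Recording younger animals is a common compromise, because the midbrain becomes more myelinated and harder to patch with age, but could the genotype difference disappear in between?

That would require a transient developmental effect or later compensation. Either is possible, but nothing here points to it. By four to six weeks, rats are weaned, already freeze and flee, and are past the steepest early changes in membrane properties. The knockout is present throughout life, and age-matched littermates share both maturation and slicing conditions. The gap would be serious with neonatal tissue, or if you were claiming that firing predicts an individual adult's behaviour. For identifying a cellular correlate of the genotype, it calls only for stating the recording age.

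You could conclude that neuroligin-3 loss is associated with moderately increased excitability of dorsal periaqueductal grey neurons at four to six weeks, with no detectable ventral change. Report the firing–current curves with input resistance and rheobase, and use the genotype-by-region interaction in your nested model to support regional specificity. Because the dorsal region promotes flight and the ventrolateral region supports freezing, this is a good candidate correlate, predicting a tilt towards active escape. It does not establish causation, but it gives your behavioural experiments a clear hypothesis.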